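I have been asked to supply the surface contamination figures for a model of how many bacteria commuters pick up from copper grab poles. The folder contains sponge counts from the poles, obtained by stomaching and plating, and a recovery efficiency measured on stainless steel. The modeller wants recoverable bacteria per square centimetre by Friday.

That efficiency came from steel, where cells escape copper injury. Injured cells probably die during stomaching yet recover on gel, so contact plates could give 100–1,000 times more colonies from these poles. The steel correction would miss that. I will sample separate, equal areas of both metals both ways, calculate G = mean log10(contact) − mean log10(sponge), and take G(copper) − G(steel) as the copper effect. Blank sponges give only lower bounds. Field gaps may be smaller, and nobody knows which method better reflects hand transfer, so I will supply both as separate inputs.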